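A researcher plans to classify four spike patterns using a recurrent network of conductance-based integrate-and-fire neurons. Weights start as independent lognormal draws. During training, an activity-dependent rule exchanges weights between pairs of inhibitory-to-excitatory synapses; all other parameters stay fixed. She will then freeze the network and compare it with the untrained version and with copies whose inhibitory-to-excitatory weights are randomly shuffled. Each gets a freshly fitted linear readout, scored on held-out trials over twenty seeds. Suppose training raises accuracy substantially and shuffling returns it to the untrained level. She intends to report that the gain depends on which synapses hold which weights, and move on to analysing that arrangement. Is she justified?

What else could raise accuracy here? My first thought is a change in the overall strength or spread of inhibition. But the rule only exchanges weights. The set of values is exactly the same before and after training, and every other parameter is fixed. Only their assignment to synapses can change.

Could the shuffle hurt for an unrelated reason, such as a readout that no longer fits? No, each network gets a fresh one. Could overfitting or a lucky network explain the gain? Held-out trials and twenty seeds make that unlikely for a substantial effect. Could continuing plasticity help during testing? No, the network is frozen.

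Is shuffling an unfairly destructive control? I don't think so. The initial weights were independent draws, so a random permutation of them is statistically just another untrained network. Falling back to the untrained level is what I would expect. It also suggests that no hidden change from training is carrying the benefit.

What if the rule merely gives some neurons more total inhibition and others less? That could improve firing rates and decoding without any fine pairing of particular cells. It might even shift mean activity across the network. Would that undermine her statement? No. Those totals are themselves set by which synapses hold which weights. It would be one explanation of how the arrangement helps, and that belongs to her next analysis. She is not yet claiming that the arrangement is unique or that it encodes the four patterns.

Could the comparison overlook something useful? A linear readout may miss information stored in other forms. But her claim concerns the gain measured with that readout, so I see no problem there.

Yes, I am confident that she is justified for this network and task. She should report that the gain depends on the placement of the weights and go ahead with analysing it.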